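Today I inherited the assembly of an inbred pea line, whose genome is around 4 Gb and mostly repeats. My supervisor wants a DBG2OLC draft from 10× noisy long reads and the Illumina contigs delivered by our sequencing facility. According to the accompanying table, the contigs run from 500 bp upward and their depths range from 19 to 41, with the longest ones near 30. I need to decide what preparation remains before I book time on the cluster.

With a genome this repetitive, my worry would be bad anchors. Raw contig sets usually contain deep collapsed repeats that connect unrelated long reads, along with shallow errors and tiny fragments, and those are worth removing first.

But the table shows none of them. Everything exceeds 300 bp, and depths of 19 to 41 sit inside half to 1.5 times the central value of 30. Presumably the facility has already cleaned the set. I have no reason to cut further, so I'll submit the whole file to DBG2OLC as delivered.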